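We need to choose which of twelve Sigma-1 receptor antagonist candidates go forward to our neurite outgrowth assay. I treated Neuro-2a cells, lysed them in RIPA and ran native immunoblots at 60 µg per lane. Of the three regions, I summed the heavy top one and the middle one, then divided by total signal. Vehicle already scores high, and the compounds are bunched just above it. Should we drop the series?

Rescore before dropping anything. That heavy top region is probably background, which would raise the vehicle score and squeeze your compounds together. Rank them by middle/(middle + lower) within each lane, relative to vehicle.

Support for this assignment is narrow, so verify it before choosing. On a native gel, knockout lysate should lose the middle and lower regions but retain the top, which should fade at 25 µg. Three hours of 2 µM BD-1047 on intact cells should shift lower signal into the middle. A clean SDS-PAGE band cannot replace these checks.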